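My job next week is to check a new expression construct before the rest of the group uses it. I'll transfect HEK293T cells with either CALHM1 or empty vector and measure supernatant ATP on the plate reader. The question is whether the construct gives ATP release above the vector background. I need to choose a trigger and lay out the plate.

The standard trigger is a brief removal of extracellular calcium. Is there any reason to avoid it? It misleads with mouse CALHM6, where chelation reveals no dependent release, even though mouse bone marrow-derived macrophages show such release over three hours with poly(I:C), LPS and an inhibitor of ATP breakdown. With that protein, I couldn't take a flat response as evidence against a role.

My insert is CALHM1, however, and calcium removal does trigger ATP release from cells expressing it. I have no need for immune stimulation or a long collection.

I'll set up four groups, with construct and vector cells each receiving either calcium-containing buffer or calcium-free buffer with chelator. I'll handle them all equally gently, since rough pipetting can itself release ATP. After our usual short exposure, I'll read the supernatants by luciferase against standards in the corresponding buffers, and check LDH for gross differences in lysis. The construct's rise on calcium removal, minus the vector's rise, answers the question. I'm going ahead with the standard assay.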